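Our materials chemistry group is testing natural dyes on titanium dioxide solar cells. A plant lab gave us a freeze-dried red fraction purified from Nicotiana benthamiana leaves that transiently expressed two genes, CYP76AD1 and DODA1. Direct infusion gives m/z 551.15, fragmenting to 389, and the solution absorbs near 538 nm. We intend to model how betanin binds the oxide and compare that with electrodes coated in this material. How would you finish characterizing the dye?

Betanin and gomphrenin I have identical masses, lose glucose alike and absorb at almost the same wavelength, so your spectra cannot distinguish them. They differ in carrying glucose at position 5 and position 6, respectively. Your fraction is more likely gomphrenin I, since no glucosyltransferase was introduced and this plant seems to decorate betanidin at position 6. You could be modeling a different molecule from the one on your electrodes.

First, acquire a reference for each isomer, using Gomphrena globosa flowers for gomphrenin I and beetroot for betanin and isobetanin.

Next, put a C18 column ahead of the spectrometer. Ramp acetonitrile from 2% to 22% in 0.1% aqueous formic acid during 20 minutes, and make sure the references elute apart.

Then compare your dye's retention time and fortify two portions, one with each reference. Only the matching compound should raise the peak without dividing it.

My prediction rests on little evidence, so build the model from that result. If you specifically need betanin, ask your suppliers to coexpress a 5-O-glucosyltransferase.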